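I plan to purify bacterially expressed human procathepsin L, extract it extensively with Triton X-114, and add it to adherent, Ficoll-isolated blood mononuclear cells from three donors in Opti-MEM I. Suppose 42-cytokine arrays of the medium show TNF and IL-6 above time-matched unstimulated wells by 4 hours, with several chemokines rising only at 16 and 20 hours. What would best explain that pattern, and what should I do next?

Adherent blood mononuclear cells are mostly monocytes, which release TNF and IL-6 within hours of innate receptor stimulation. Later chemokines can reflect secondary signalling by cytokines or interferons, or simply slow accumulation past the array's detection limit.

Bacterial endotoxin would produce the same sequence, so the question is how much could remain. Each Triton X-114 cycle usually removes most of the endotoxin present, and also depletes bacterial lipoproteins. As a rough estimate, extensive extraction leaves a few picograms or less per microgram of protein, giving a few picograms per millilitre at a dose of 1 µg/mL. Opti-MEM without serum also lacks the LPS-binding protein that sensitises monocytes, so a broad, strong response would probably need tens to hundreds of picograms per millilitre or more. Carryover is therefore an unlikely main cause unless the dose is high or extraction unusually poor.

Residual detergent could injure cells, but resting monocytes hold little preformed TNF or IL-6. Leakage would not readily explain their appearance, or continued chemokine production through 20 hours.

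The best explanation is that procathepsin L activates monocytes, producing an early inflammatory response followed by a slower, possibly cytokine-driven chemokine response. The next step is to confirm the main hits by ELISA across doses and times, including a mock-extracted buffer control, a viability measurement and an endotoxin assay on the final batch. Blocking TNF or IL-1 would then test whether the late chemokines depend on early cytokines, while blocking candidate receptors such as TLR4 and RAGE would address recognition. Because endotoxin also uses TLR4, those experiments should include protein immunodepletion or a neutralising procathepsin L antibody to tie the activity to the protein.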